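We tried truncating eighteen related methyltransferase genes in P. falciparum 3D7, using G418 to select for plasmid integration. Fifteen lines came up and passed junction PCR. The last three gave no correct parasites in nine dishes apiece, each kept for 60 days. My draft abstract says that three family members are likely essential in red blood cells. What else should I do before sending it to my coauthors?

Change "likely essential" to "undetermined". Expect roughly one dispensable gene in six to resist this approach, which could account for all three of yours. That rate is uncertain, so check it against targets you know are dispensable. Nine dishes offer little reassurance because they all share the same construct and locus. If the family is redundant, most of its failures may be nonessential.

Look for verified knockouts elsewhere, then test unresolved genes by conditional excision alongside mock-treated controls for about four cycles. Claim essentiality only where confirmed inactivation stops proliferation.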